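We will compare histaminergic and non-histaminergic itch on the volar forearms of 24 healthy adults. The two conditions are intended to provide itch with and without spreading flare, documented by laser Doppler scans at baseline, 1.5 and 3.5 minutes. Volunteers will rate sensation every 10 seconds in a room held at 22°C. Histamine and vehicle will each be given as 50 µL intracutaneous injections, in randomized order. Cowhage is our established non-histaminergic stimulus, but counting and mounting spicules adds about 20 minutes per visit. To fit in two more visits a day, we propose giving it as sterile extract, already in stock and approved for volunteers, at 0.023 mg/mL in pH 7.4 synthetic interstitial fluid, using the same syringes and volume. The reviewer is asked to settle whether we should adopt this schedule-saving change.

The design needs cowhage to produce itch without spreading flare, so we should ask whether that property survives the change. The fluid is unlikely to trouble us, since it is physiological and at pH 7.4. The needle and bleb will cause some local redness, but the vehicle injection measures that. Scans at 1.5 and 3.5 minutes suit a developing axon reflex, and identical syringes would even improve blinding. Sterility and approval address safety, although they tell us nothing about which nerves respond.

Now consider what we are removing. A spicule carries the itch-producing protease, mucunain, but it also confines a tiny deposit to the region of the epidermis and its boundary with the dermis. There it mainly excites superficial polymodal nociceptors, which produce little spreading flare. The broad flare after histamine depends largely on a different population, the mechanically insensitive C fibers. Cowhage's selectivity may therefore owe as much to delivery as to chemistry.

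With 50 µL, we would spread about 1.15 µg of extract through a pocket of dermis containing mast cells, vessels and other nerve endings. A protease, or another constituent of the extract, could activate those endings directly or release histamine from mast cells. We might then get flare in our supposedly non-histaminergic condition. Alternatively, bypassing the superficial endings might give weak itch or mostly stinging. We cannot say that either will happen, but the concentration alone cannot reassure us, and our experience with spicules does not validate an injection.

Would the planned controls rescue us? Vehicle contains no extract, so it cannot separate these actions. The Doppler scans would reveal a flare, but by then we would have spent volunteers on a comparison lacking its intended contrast. Against that, keeping spicules costs about eight hours in total, assuming one cowhage visit for each of the 24 volunteers.

We should decline the change and keep the spicules, mounting them before visits to recover some of the time. I am confident in that choice, even though how the injected extract would behave remains uncertain.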